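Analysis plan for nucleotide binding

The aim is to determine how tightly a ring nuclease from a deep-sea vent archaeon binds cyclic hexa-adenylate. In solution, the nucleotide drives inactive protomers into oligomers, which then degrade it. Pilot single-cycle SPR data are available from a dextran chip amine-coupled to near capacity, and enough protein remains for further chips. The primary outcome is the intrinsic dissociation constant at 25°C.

Reduce surface density until the native ligand's fitted KD plateaus, and use that plateau as the outcome. Packed protomers may assemble and cleave, so product loss masquerades as dissociation and can weaken apparent affinity by an order of magnitude or more.

Fit about six densities separately, testing a verified non-cleavable analogue on each. Its KD should remain constant and match the plateau. If signal disappears before values level off, report an upper bound, with the analogue as a provisional surrogate. Support comes from a single enzyme, so assume no standard correction.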